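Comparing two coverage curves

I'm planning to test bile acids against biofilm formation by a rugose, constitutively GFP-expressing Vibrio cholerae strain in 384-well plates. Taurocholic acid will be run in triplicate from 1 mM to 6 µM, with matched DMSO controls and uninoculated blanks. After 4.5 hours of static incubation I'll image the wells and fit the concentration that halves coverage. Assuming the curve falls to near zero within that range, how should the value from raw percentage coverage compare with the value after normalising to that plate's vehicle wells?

The two values should be the same, apart from rounding or tiny numerical differences in the fit.

Normalising divides every well's coverage by one number, the mean coverage of that plate's vehicle wells. This rescales the vertical axis without moving any point along the concentration axis. The upper and lower plateaus change by the same factor, so the curve passes halfway between them at the same concentration, and its Hill slope is also unchanged.

For example, suppose that the vehicle wells have 40% coverage and that some concentration of taurocholic acid reduces this to 20%. On the raw plot, that concentration takes you from 40 to 20. On the normalised plot, it takes you from 100 to 50. You read off the same concentration either way. Subtracting a common blank value does not move the fitted midpoint either, and because your curve falls to near zero, that midpoint is essentially the concentration that halves uninhibited coverage.

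One might wonder whether noise in the vehicle wells would distort the normalised estimate. An error in their mean rescales all the points equally, however, and a fitted upper plateau simply absorbs it. The equivalence only requires that you treat the two fits alike, using the same model, weighting and corresponding constraints. If you fix the top at 100 in the normalised fit, fix it at the vehicle mean in the raw fit. The raw halfway point is half of the uninhibited coverage, whatever that turns out to be.

Normalisation is useful when you compare plates or days with different baseline coverage, because it puts their curves on a common scale. For the triplicates on this plate, you can fit either version and report a single half-maximal concentration with its confidence interval.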